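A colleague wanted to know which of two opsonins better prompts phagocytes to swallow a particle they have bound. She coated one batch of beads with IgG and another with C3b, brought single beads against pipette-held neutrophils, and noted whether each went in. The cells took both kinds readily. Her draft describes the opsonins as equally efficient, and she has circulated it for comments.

Counting engulfments after pipette delivery can overrate a weak opsonin. C3b can match IgG there, yet in suspension many bound C3b beads stay outside. Forced contact may be responsible, though this is unproven.

She should shake cells with fluorescent beads at matched opsonin densities, below the uptake plateau, then chill, split, and quench external fluorescence in one half. Rank by the internalized fraction, (Q/U − r)/(1 − r). Here Q and U are background-subtracted means of all neutrophils with and without quencher, and r is that ratio for free beads. Keep the pipette for mechanics.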